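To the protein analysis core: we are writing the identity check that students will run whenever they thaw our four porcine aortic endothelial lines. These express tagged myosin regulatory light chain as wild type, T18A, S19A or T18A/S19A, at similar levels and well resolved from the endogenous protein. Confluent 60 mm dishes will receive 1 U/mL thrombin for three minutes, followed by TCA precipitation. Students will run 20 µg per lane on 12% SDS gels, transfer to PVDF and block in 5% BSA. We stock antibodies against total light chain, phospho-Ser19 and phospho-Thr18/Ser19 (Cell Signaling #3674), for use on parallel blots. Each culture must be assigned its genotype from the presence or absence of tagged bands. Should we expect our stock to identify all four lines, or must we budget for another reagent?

Your total light chain antibody should show a tagged band in all four lines, confirming expression without distinguishing them. Endogenous protein will not confuse the scoring because it is well resolved, and its phosphorylation provides a useful internal control. Three minutes of thrombin followed by TCA should produce and preserve the signal, so the question comes down to epitopes.

Wild type should react with both phospho antibodies. T18A retains Ser19 and should react with the phospho-Ser19 antibody but not with one requiring both phosphates. The neighbouring alanine could weaken binding, though nothing you describe suggests it would abolish it. The double mutant should react with neither.

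S19A is the difficult one. It cannot give a phospho-Ser19 signal or become doubly phosphorylated, so on the nominal specificities it looks just like the double mutant. Could Thr18 alone rescue the distinction? Myosin light chain kinase prefers Ser19, but thrombin also activates Rho kinase, which can phosphorylate either site, so S19A may well carry phosphate on Thr18. Then #3674 would separate the lines if it also recognised that single phosphate beside an alanine. An antibody raised against a doubly phosphorylated peptide can have such reactivity, but its stated target does not establish that, and a student identity check needs a dependable band. Nor would an ordinary 12% gel reliably separate these mutants by mobility.

Buying a phospho-Thr18 antibody would leave similar doubts about the altered epitope, whereas sequencing reads the genotype directly.

I would budget for transgene-specific PCR primers and Sanger sequencing to distinguish S19A from T18A/S19A. Before ordering, run known stocks of all four lines once with your antibodies, since a strong #3674 band in S19A that is absent from both T18A and the double mutant would make the purchase unnecessary. I am fairly confident your stock will resolve three groups, but the fourth cannot be promised.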